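Read hastily, NK1.1 staining on a mouse γδ T cell means that it favours making interferon-γ. That association comes from C57BL/6J mice. In the FVB/n strain, for unknown reasons, the marker is higher on cells favouring IL-17, so the same sort probably collects mostly the wrong subset.

I have also been reading about pancreatic stellate cell preparations. These can contain many mesothelial cells from the organ's surface, which carry the accepted stellate markers and so go unnoticed. In both cases, a label is trusted beyond the comparisons that earned it its reputation.

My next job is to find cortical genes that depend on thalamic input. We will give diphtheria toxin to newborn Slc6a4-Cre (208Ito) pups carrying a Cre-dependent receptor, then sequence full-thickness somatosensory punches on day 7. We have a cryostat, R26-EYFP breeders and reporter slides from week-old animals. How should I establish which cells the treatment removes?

Those slides are convenient, but I would be carrying specificity across ages as the immunologist carries it across strains, and could admit an unrecognised population. My counterpart to the mesothelium is layer 6, inside the punch itself. Its depletion would lower its transcripts, which I would misreport as genes needing thalamic input. Unlike a sorting error, this cannot be repaired with a better gate.

Permanent recombination does not make an endpoint reporter a full record of vulnerable cells. This driver labels layer 6 weakly at birth and undetectably a week later, yet about half its Tbr1-positive neurons go, probably killed directly.

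I will map newborn reporter brains, including cortex and raphe, and list even faint populations. I will stain for death daily to catch the brief peak on days 5–6, and count each layer against toxin-treated Cre-negative littermates before interpreting any transcript.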